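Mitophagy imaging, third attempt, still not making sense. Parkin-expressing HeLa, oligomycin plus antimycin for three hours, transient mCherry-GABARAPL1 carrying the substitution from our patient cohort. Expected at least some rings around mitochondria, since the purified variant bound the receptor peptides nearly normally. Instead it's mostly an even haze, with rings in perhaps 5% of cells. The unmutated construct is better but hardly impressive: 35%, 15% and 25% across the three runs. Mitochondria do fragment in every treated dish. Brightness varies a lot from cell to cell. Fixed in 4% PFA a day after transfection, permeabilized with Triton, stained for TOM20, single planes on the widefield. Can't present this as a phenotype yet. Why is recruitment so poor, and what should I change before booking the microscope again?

Most likely, excess soluble reporter is hiding the rings, since even wild type performs poorly. The variant may also have a real lipidation defect, which peptide binding would miss.

- Use low-expression stable pools, or cut the DNA fivefold, and compare cells of matched brightness.
- Extract with 0.005% digitonin for about a minute before fixation, and replace Triton, which can strip membrane-bound GABARAPL1, with saponin.
- Confirm Parkin recruitment or phospho-Ser65 ubiquitin, because fragmentation happens without Parkin. Re-sort the line if it is patchy.

Before booking, blot wild type, variant and nonlipidatable G116A with and without treatment, including bafilomycin. If only wild type lipidates, test the variant truncated at Gly116, where rescue implicates ATG4 priming. If both lipidate, take confocal stacks and score blind.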